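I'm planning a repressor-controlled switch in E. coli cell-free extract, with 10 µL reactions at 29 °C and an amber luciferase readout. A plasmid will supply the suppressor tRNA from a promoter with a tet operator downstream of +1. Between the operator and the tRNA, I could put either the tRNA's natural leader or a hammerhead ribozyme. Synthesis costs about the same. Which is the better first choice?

With either insert, your transcript starts with regulatory sequence that has no place in the finished molecule. Designs like this succeed only if the extra part is removed accurately, and knowing that an enzyme processes its usual substrates doesn't tell you what happens once foreign sequence is attached.

In your reactions, the foreign part is the tet operator, and the leader option relies on the extract's RNase P. In living E. coli, joining a leucine suppressor to a transcribed lactate operator destroys its activity even though RNase P is present. Restoring a natural leader sounds sensible, but it hasn't been tested, and because the cause of the failure is unresolved, we can't tell whether it addresses the problem. If it doesn't, you would see little light in either switch state and might waste time on extract batches.

I'd start with the hammerhead, because self-cleavage immediately before the tRNA's first nucleotide does restore activity in that cellular case. Keep the operator where repression requires it. Butt the mature tRNA against the cleavage site without a linker, make the ribozyme's 5′ arm complementary to the tRNA's first several bases, and close with a processable trailer and terminator.

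Your operator and extract are new conditions, so check the transfer. Run induced and uninduced reactions with active, catalytically dead and absent ribozyme, plus a constitutive suppressor. If cleavage is needed, only the active ribozyme should rescue the regulated construct.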